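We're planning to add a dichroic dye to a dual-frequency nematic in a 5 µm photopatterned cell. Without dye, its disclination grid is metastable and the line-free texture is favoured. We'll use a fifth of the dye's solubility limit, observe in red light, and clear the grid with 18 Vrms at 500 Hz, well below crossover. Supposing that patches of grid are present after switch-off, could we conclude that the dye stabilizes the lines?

Dye crystals snagging the lines would be the usual worry, but you are far below saturation.

The weakness is that you infer stability from survival of one treatment. A state protected by a barrier can outlast a strong push even when it is energetically unfavourable, probably because the push leaves some of its structure intact.

Undoped cells already do this: low-frequency drive stands the director up, yet the grid can partly return at zero field. I suspect that yours will too, so you could credit the dye with something that happens without it.

Compare doped and undoped cells using a reset that first destabilizes the lines. Measure each crossover, since the dye may shift it, and sweep downward through it, where strong director fluctuations disrupt the network. For a crossover near 1.7 kHz, use 8 Vrms from 5 kHz to 1 kHz over tens of seconds. Hold below crossover until mostly vertical and line-free, then switch off. Suspect the dye only if its grid persists over repeated cycles, including slower sweeps, while the control clears.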